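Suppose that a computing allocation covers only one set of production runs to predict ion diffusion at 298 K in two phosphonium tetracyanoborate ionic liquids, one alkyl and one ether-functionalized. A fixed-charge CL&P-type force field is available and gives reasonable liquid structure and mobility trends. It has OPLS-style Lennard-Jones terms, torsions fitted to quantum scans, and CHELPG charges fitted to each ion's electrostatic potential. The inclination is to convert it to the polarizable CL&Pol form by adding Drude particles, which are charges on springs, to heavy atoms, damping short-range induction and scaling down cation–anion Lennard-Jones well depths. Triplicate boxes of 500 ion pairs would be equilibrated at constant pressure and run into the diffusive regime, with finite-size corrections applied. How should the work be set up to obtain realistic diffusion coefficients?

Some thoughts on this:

Fixed integer charges omit electronic screening, which makes ion cages too persistent and diffusion too slow. Adding Drude particles is therefore sensible, but does it guarantee realistic numbers here?

Would sampling be the limit? At an illustrative 10⁻¹¹ m²/s, a mean squared displacement of one square nanometer takes about 17 ns. That is expensive but reachable, and triplicates of 500 pairs with size corrections should give adequate precision. Could the springs overheat or collapse onto neighbors? The planned damping, with the usual cold Drude thermostat and short timestep, should control that. Double counting of induction is what the well-depth scaling addresses, following CL&Pol's fragment scheme.

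What about the inherited charges? CHELPG fits the potential outside an ion, which says little about buried atoms. Both phosphorus and boron sit inside four substituents. In tetrahedral tetracyanoborate, moving charge from boron equally onto the four carbons changes neither the net charge, the dipole nor the quadrupole. Very different charge sets can thus fit almost equally well while giving different fields at contact. Why might that be tolerable now and harmful after conversion? Induction energy goes as the field squared, so a local field 20% too strong gives 44% too much attraction. Exaggerated contacts around nitrile nitrogens or ether oxygens could deepen, and generic Lennard-Jones scaling would not specifically correct them. With thermal energy at 2.5 kJ/mol, an extra 3 kJ/mol to escape a cage slows diffusion about threefold. Every replicate would share that bias, and reasonable fixed-charge trends cannot exclude it.

I would use CL&Pol, but treat unchanged CHELPG charges as a credible risk of artificially sluggish ions, although I am unsure of its size. Before conversion, I would rederive the charges using a density-partitioning scheme such as dipole-corrected Hirshfeld, readjusting the dependent torsions. Then I would run small pilots of both liquids with both charge sets against measured density and viscosity or conductivity, and give the production allocation to the model that matches.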